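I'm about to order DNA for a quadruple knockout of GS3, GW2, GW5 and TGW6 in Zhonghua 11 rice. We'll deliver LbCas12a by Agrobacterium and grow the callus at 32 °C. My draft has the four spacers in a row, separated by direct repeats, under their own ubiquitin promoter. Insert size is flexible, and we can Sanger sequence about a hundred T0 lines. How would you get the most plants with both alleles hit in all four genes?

Put a hammerhead ribozyme before every crRNA and an HDV ribozyme after it, and keep that separate ubiquitin promoter for the guides. Golden Gate assembly will join the four units in tandem. Under your conditions, this layout gives close to complete biallelic editing across four targets.

Your draft relies on Cas12a's own processing plus strong expression. However, compact arrays with ribozymes just at the ends can edit poorly even from such a promoter. If yours has no ribozymes whatsoever, the advantage over that exact design hasn't been established. Experience also differs from lab to lab, so keep your draft as a comparator.

Use the same four spacers in both constructs and transform them in parallel. Split your sequencing capacity evenly, which puts you within a workable 30–60 independent lines per construct. Read every site and calculate the proportion of lines biallelic at all four.

Should both disappoint, test the guides one at a time and verify the nuclease and incubator temperature. Otherwise, take the ribozyme version if it clearly leads, and your draft if it does equally well or better.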